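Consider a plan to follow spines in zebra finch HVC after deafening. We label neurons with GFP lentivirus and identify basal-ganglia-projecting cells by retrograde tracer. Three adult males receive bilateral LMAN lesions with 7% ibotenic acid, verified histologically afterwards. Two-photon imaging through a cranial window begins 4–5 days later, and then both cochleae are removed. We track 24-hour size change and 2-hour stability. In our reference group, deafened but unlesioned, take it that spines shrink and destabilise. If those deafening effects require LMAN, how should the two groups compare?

LMAN carries the output of the basal ganglia pathway to the song motor system. If deafening acts on HVC spines through LMAN, removing it beforehand should interrupt the effect, while adult song itself remains largely intact.

One concern is that the lesion could alter spines on its own, through inflammation or loss of connections. To mimic protection, it would have to drive spines to a floor beforehand or produce growth and stabilisation that offset deafening. That is unlikely here. LMAN is millimetres from HVC and is not a major direct input to it, and the imaged cells project to Area X, so a confined lesion should neither denervate them nor cut their axons. Imaging also begins after the acute excitotoxic phase and before deafening, so a substantial disturbance should be visible in the baseline measurements.

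Lesion extent matters more directly, since spared LMAN could sustain the effect, while spread into neighbouring MMAN would damage a direct input to HVC, and spread into Area X would affect the imaged cells' target. The planned histology can check all three.

If the deafening effects require LMAN, the groups should look similar before deafening and diverge afterwards. Unlesioned birds should show net spine shrinkage over 24 hours and reduced 2-hour stability. Lesioned birds should stay near their own baselines, with little net size change and maintained stability, exceeding the reference group on both measures. Equal shrinkage and destabilisation despite complete lesions would argue against the requirement, and an intermediate result would suggest a partial contribution.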